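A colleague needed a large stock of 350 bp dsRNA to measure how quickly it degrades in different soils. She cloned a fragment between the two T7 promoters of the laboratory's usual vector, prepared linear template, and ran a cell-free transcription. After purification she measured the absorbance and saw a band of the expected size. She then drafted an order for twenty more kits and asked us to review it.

Buying more kits is the usual first move, but her template deserves attention before that. Promoters aimed at one another deliver severalfold less RNA in vitro, probably through polymerase interference. She should point them away from a central 225 bp spacer, each into a separate copy of the fragment, with both copies oriented alike. Triple terminators at the outer ends, combined with RNase T1 digestion before purification, also reduce apparent multimers relative to run-off. A threefold or greater gain is plausible, though not assured for her fragment, so a pilot should determine the order.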